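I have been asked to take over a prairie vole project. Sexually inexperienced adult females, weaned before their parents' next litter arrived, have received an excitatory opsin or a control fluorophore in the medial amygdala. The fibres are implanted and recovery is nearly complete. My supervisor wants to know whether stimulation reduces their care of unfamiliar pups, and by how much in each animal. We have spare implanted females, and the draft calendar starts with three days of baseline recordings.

Those baseline days worry me, because they would also be three lessons in parenting. In virgin mice, one unstimulated encounter can establish care that perifornical urocortin-3 stimulation no longer overrides. If voles behave similarly, I could erase the effect before measuring it.

That evidence is thin and concerns another species and circuit, so I will use the spare females to pilot both starting orders, watching retrieval latency especially. Unless the pilot argues otherwise, the main cohort gets stimulation first.

I will habituate them to the room and tether without pups, and nobody will screen them for parental behaviour. Both groups then get laser ON, OFF, ON, one day apart, with identical light. For each home-cage test, I will put two pups aged one to four days opposite the nest and remove them five minutes after first snout contact. A bite ends the test immediately.

I need pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Non-retrievers stay in with censored latencies. My main test is the group-by-session interaction. If the mouse pattern holds, controls will improve while stimulated females fall back in session three, so a dull first day is no reason to quit.

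For individuals, I will take d = OFF − second ON for fraction retrieved and fraction of time in the nest with pups. I will subtract the mean control d to allow for practice, divide by the pooled within-group standard deviation of d, and average the two results. Higher means more suppressed.

This score is noisy and unvalidated. I must check that controls improve, that scores track latency changes and spread more in stimulated females, and that locomotion, expression and placement do not explain them. I will also compare groups during OFF, since carryover would shrink the scores. Acute and cumulative effects will remain inseparable.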